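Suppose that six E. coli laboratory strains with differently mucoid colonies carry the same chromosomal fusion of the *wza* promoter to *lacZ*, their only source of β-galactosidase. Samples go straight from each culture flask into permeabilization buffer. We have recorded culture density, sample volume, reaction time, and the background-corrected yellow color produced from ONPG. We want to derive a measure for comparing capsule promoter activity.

Most people would calculate Miller units, and that is right here. Capsule comparisons go wrong when slime, which can mainly reflect shedding, stands in for expression, or when cells with anchored polymer escape a harvest spin. These readings measure an intracellular enzyme in whole culture, so neither applies.

Color accumulates in proportion to enzyme per cell, cell number, and time. Cell number is approximately proportional to density times volume. Dividing gives activity = 1,000 × corrected A420 / (minutes × milliliters × OD600). Rank the strains by that value.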